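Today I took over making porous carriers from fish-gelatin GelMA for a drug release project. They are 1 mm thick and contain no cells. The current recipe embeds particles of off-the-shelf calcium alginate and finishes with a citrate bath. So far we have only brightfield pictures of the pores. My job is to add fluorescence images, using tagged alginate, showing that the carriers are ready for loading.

I can't assume that dissolved means gone. Commercial chains, even around 170 kDa, can stay inside cured GelMA for days after losing their calcium. I'll degrade ours toward 16 kDa first (20 mg/mL, covered, stirred at 80 °C for three days), dialyze at 3.5 kDa and lyophilize. Carriers templated with that get two days in 55 mM citrate in phosphate-buffered saline at 37 °C. Findings elsewhere are mixed and fish GelMA may behave differently, so I'll compare core fluorescence before and after, with undegraded alginate as my control.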